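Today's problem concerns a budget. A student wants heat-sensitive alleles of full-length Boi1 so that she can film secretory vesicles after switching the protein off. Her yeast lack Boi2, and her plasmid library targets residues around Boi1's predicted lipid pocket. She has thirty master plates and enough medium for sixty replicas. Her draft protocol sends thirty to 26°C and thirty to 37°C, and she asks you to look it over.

The most useful edit you can make costs nothing. Change 37 to 35.

She chose the hotter incubator because it sounds like the tougher test. Yet Boi1 pocket mutants can stop growing at 35°C and manage fairly well at 37°C. We suspect that the rise in PI(4,5)P2 with heat helps the weakened protein hold on to the membrane. Her draft would pass over exactly those mutants, however carefully she examined her picks afterward.

So she prints to 26°C and 35°C, reads the plates on day two, and saves colonies that grow only on the cooler one. With more medium, she should add 37°C and accept failures there as well. Before filming, she compares each candidate with wild type at measured temperatures of 26, 30, 35, and 37°C, repeats any reversal, and sets the microscope chamber where growth is poorest.

Please don't leave thinking that 35 is a magic number. This advice rests on a few related alleles in one background. For an unfamiliar gene, budget for both warm temperatures.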